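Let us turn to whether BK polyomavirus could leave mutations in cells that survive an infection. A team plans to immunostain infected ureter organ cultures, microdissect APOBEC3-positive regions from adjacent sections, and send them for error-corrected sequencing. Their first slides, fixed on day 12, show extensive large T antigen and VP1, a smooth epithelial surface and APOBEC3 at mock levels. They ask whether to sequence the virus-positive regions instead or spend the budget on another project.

That smooth surface tells you that infected cells are not yet being extruded. Detectable APOBEC3 belongs to the destructive phase of infection, so these slides cannot justify dropping the project. Sequencing their virus-positive regions would probably sample too soon and miss the main responding population.

Have the team fix the next infected and mock pieces near day 21. They should search through each block for inclusion-bearing or dissolving nuclei and VP1-positive cells exiting the surface, then co-stain for APOBEC3 with a positive control. They can then map and collect three separate pools: infected cells, the antigen-negative cells surrounding extrusion sites, and epithelium far away. Each is compared with donor-matched mock tissue. The surrounding cells matter most, because that is where APOBEC3 chiefly appears.

Three weeks is a working estimate from sparse evidence, so they should confirm the stage in every donor before paying for libraries. Remember also that staining only tells them where to look. It establishes neither that mutations have occurred nor that antigen-negative cells are free of virus.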